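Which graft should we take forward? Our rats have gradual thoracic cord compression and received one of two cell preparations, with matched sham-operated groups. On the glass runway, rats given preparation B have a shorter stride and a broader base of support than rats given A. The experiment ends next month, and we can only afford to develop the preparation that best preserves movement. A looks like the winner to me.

Make the choice from swimming and rotarod at the endpoint, with pain sensitivity measured alongside. A graft could protect motor pathways while making the paws tender. Those rats would walk cautiously, and the runway would favor the less effective preparation.

Swimming largely removes paw loading. Use water at 25–30°C and calculate distance divided by time for uninterrupted stretches without wall contact. Save all rotarod exposure for the final week, since training might itself be therapy. Give five days of slow practice, then average three accelerating trials. Express both outcomes relative to the corresponding shams.

Starting now, pair runway sessions with von Frey withdrawal counts and tail flick latencies. Choose filament forces and rod settings suited to rats. Weak animals may withdraw less, so if possible compare dorsal horn response amplitudes and thresholds during sural nerve stimulation under anesthesia.

Better performance with greater sensitivity in B suggests guarding. Poorer performance on both tasks supports choosing A. This reasoning rests on limited mouse evidence, so see whether a non-sedating painkiller narrows the gait gap in your rats.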